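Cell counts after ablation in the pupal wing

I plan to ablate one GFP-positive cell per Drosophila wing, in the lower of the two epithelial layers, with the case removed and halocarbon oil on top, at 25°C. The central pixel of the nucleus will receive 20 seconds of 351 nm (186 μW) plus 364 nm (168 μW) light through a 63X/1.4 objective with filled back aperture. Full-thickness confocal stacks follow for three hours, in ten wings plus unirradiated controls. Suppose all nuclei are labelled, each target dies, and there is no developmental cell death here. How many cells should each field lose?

An irradiated field differs from its control in more than the death of the target, because the beam also crosses the upper epithelium. Dissection, oil and imaging are shared with the controls, but any killing along the beam path would not cancel.

The upper layer receives essentially the same total energy as the target, about 7 mJ, so the question is how widely it is spread. A filled 1.4 NA objective produces a very steep cone, converging to a spot roughly 0.3 μm across. Just 10 μm higher, the beam is a few tens of micrometres wide and shared among many cells. Irradiance there is roughly a thousand to ten thousand times lower, allowing for an imperfect focus. That is still an appreciable near-ultraviolet exposure, but these wavelengths are weakly absorbed by DNA and protein, and the thin, transparent wing should preserve the large contrast with the target nucleus. Overlying cells would die only if the exposure exceeded the lethal level by a very wide margin, making some bleaching or sublethal stress more likely.

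Each field should therefore lose one cell, the target in the lower layer, with no loss in the upper layer or the controls. Counting the layers separately in the planned stacks will confirm this.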